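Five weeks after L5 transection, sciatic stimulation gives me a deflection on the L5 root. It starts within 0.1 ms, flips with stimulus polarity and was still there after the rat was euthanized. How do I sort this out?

That deflection is stimulus artifact. Even a 60 m/s fiber needs about 0.8 ms to cover 50 mm, and reversal with polarity and persistence after death fit passive current spread.

To shrink it, use an isolated stimulator with 0.05 to 0.1 ms pulses, lift the nerve and root onto bipolar hooks under warm mineral oil, and wick away saline bridges. Put the ground between the two sites, separate the leads and record differentially. Lower the gain if the amplifier saturates. Averaging alternating polarities cancels much of the remainder.

Then record from L4 as a positive control. Expect A fibers at roughly 1 to 5 ms and C fibers at 40 to 150 ms, depending on distance. The latter need stronger pulses of 0.5 to 1 ms and often teased filaments. If L4 is silent, fix the preparation before interpreting L5.

A later wave on L5 could be real, because axons can bridge a transection within five weeks. Check that it disappears when you recut at the old injury or apply lidocaine there. That is also a better control than euthanasia, since axons keep conducting for a while after death.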